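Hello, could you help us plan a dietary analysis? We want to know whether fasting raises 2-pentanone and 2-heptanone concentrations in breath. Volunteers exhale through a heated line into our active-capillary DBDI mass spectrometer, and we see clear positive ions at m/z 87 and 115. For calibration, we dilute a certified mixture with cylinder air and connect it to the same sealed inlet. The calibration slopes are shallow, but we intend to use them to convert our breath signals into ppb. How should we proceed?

Recalibrate in humid gas first, because your present slopes could greatly overestimate the breath concentrations.

Breath supplies water, so its ketones are protonated gently. In dry cylinder air, the main reagent can instead be m/z 29, probably N₂H⁺. The energy released equals the ketone's proton affinity, about 810–840 kJ/mol, minus 494 for N₂. Those 320–350 kJ/mol can fragment almost all the MH⁺ in your standards, even without collision energy. Switching to NO⁺ adducts is unlikely to help, because proton transfer can still dominate.

1. Record a calibration-gas blank from about m/z 10. Peaks at 29, 30 and 32 indicate dry chemistry, and clusters at 37 and 55 indicate humid chemistry.
2. Bubble the diluent through pure water, adding the standard downstream. Start with about three quarters of the inlet flow humidified and wait at least eight minutes. Match the humidity of your breath samples, hold it constant and recalibrate on 87 and 115. Expect hydrates too. Use only these slopes for the fasting analysis.
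3. Run the standards dry at unchanged source settings once the reagent ions settle. Expect much less signal, with 45 from both ketones and 55 from 2-heptanone. Remember that 55 can also be a water cluster. Dry patterns can help distinguish isomers, but store them as separate references.
4. Select each MH⁺ in humid gas and fragment it in argon, starting near 20 V. If the major products match the dry scans and the radical cation at 58 is weak, dissociative protonation is the likely cause.
5. To check the reagent, pass m/z 29 through CO₂ at zero collision energy. A product at 45 supports N₂H⁺, although some HCO⁺ could also be present.

The mechanism is inferred from a narrow range of conditions, and intermediate humidity is poorly characterised. Verify the response at your own humidity and interface voltages before reporting concentrations.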